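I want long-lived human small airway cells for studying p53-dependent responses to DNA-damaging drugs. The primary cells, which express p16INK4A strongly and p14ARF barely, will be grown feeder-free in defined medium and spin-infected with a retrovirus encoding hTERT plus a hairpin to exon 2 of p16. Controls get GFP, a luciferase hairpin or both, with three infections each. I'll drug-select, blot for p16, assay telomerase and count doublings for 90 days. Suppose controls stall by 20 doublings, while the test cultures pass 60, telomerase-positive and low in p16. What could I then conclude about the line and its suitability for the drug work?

You could conclude that hTERT plus the hairpin reproducibly extends lifespan, very probably to immortality, and gives you a reasonable line for studying p53 responses to DNA damage. All three cultures reaching three times the control lifespan, with active telomerase and low p16, fits removal of both the p16 arrest and telomere shortening.

Exon 2 is shared with p14ARF, so the hairpin should lower that too. Could this disable p53? It would if damage signalling had to pass through ARF, but ARF mainly relays oncogene stress by inhibiting MDM2. DNA damage acts through ATM, ATR and the checkpoint kinases, which stabilize p53 without it. Your starting cells also make very little ARF, so there is little to lose. The knockdown would matter for studying oncogene-induced p53 activation, but should leave your drug responses working.

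Describe the line as knocked down for both p16 and ARF, bank early passages, and go ahead. Your first drug dose series, with p53 and p21 blots alongside primary cells, will measure the response directly.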